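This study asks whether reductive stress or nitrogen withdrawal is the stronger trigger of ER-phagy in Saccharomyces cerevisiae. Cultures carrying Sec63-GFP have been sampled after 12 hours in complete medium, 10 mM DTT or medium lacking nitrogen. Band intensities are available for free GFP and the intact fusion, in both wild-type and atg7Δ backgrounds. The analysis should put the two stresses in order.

The primary endpoint will be vacuolar delivery measured by microscopy. Band ratios cannot settle the order because DTT at this dose can block vacuolar proteases. Reporter that arrives but stays intact is scored as undelivered, which may reverse the ranking.

1. We will add a red vacuole lumen marker and image fresh cultures in all three conditions at 12 hours.
2. For each cell, we will divide vacuolar GFP fluorescence by whole-cell GFP fluorescence, correcting both for background. GFP fluoresces whether cleaved or intact.
3. We will subtract the untreated mean and rank the stresses by the remainder.

This ratio is unvalidated and sensitive to vacuolar pH, so we will check a close result by electron microscopy of vacuolar contents.

We will not count autophagosomes, because DTT drives ER whorls directly into the vacuole in this species. Accordingly, delivery in atg7Δ cells under DTT will not be dismissed as an artifact.

The blots will be reported as processing. Greater delivery with less cleavage under DTT will suggest impaired degradation.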